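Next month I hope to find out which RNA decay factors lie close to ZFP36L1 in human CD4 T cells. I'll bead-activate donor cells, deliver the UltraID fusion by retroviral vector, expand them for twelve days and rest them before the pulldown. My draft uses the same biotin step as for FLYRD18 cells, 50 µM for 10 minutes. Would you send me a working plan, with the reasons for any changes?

Replace that step with 500 µM biotin for 16 hours at 37°C. Expanded primary human T cells show no clear labeling under the FLYRD18 conditions, while the higher, longer exposure works with ZFP36L1, including after resting.

Begin by verifying that the fusion is made. Grow the cells in medium with about 50 nM biotin, and prepare UltraID-GFP cells in parallel. Reserve transduced cultures that get DMSO without extra biotin, keeping solvent and resting time equal. Look at a streptavidin blot before submitting samples. If you later want a time course, use separate cultures labeled for 2 to 3 hours, beginning at 500 µM.

The reason for the difference between the cells hasn't been pinned down. T cell carboxylases may use so much biotin that little is left for UltraID. It is also possible that the cells make too little ligase, or take biotin up slowly. Successful overnight labeling would fit all three ideas and prove none. None of them alters the starting recipe, so put 500 µM for 16 hours in your draft.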